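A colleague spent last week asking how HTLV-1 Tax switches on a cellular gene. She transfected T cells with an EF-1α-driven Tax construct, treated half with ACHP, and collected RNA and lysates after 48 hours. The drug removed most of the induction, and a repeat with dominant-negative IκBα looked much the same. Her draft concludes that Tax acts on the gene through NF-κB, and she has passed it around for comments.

That conclusion may credit NF-κB with an effect caused by having less Tax. Tax protein can become unstable in T cells when NF-κB is blocked, even while EF-1α keeps its transcript steady. The IκBα repeat shares this weakness, as would an NF-κB-defective mutant.

Not every lab sees the depletion, so she should check her saved lysates on a Tax western within its linear range. Equal Tax would remove this objection.

If Tax is lower, she needs uninhibited cells with equally little. She should titrate the wild-type plasmid down at constant total DNA and plot induction against measured Tax protein. For each blocked sample, the fraction retained is (observed fold change − 1) / (fold change expected at that Tax level − 1). Near one, depletion could account for the result. Well below one, an additional NF-κB contribution is supported. An expected value close to baseline settles nothing.

Meanwhile, the draft should say that induction fell, through reduced signaling, reduced Tax, or both.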